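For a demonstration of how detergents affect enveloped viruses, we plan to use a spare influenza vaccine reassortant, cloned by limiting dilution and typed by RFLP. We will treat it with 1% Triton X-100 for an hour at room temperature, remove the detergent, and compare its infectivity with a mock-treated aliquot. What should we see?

Best answer: A stock defined by dilution and a handful of markers may contain more than its label says. These reassortants can harbour both parents' versions of a segment, probably from several founding particles, and often have mutations too. That misleads when the hidden variants behave differently and you credit the result to one segment.

Your stock might well be mixed. However, every influenza particle depends on a lipid envelope, whichever segments it carries, and you are assigning nothing to a segment.

Expect infectivity to collapse after treatment and persist in the mock sample. Use the stock as it is, with the usual control showing that residual detergent isn't harming the cells.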